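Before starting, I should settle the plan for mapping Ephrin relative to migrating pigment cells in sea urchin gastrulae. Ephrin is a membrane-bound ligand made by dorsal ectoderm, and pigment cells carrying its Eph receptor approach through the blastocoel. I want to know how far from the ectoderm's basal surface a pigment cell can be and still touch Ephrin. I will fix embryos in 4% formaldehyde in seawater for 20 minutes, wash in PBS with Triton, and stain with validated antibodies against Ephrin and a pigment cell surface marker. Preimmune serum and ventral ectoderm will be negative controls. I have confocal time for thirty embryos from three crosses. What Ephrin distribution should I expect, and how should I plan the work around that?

The natural expectation is a thin band of Ephrin along the dorsal ectoderm, with pigment cells touching it only on arrival. But let's ask whether you would get that picture even if contact happened much farther out.

Nonspecific staining doesn't worry me much, given validated antibodies, preimmune serum and ventral ectoderm. Confocal blur could hide a gap of around a micrometre, but hardly one of several cell diameters. Variation between embryos is reasonably covered by three crosses.

The harder point is that membrane-bound only means Ephrin goes wherever the membrane goes. I know that sea urchin gastrula cells, including ectoderm and mesenchyme, extend very thin filopodia into the blastocoel, sometimes for tens of micrometres. Such processes often survive ordinary formaldehyde fixation and detergent poorly. If they carry Ephrin, your protocol could remove them and leave a convincing basal band, perhaps with a few dots you would dismiss as background. Losing the pigment cells' own processes would shorten the apparent reach further. Both negative controls would look perfect, since neither reports lost structures.

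So I would expect Ephrin on dorsal cell bodies and quite possibly on basal protrusions reaching well into the blastocoel. I am unsure whether those protrusions carry the ligand, but fairly confident that this fixation alone cannot settle the distance.

I would spend the first few embryos on live imaging, with mosaic expression of a bright membrane marker so you can trace processes to dorsal ectoderm or pigment cells. Then fix, permeabilise and reimage those same embryos. If the processes survive, continue with your protocol. If they shorten or vanish, adjust fixation, starting with a little glutaraldehyde and gentler permeabilisation, until their lengths match the live ones and the antibodies still work.

Use the remaining embryos to measure from the basal surface to each pigment cell body that contacts Ephrin-positive membrane, including contacts along protrusions. Should the processes prove impossible to preserve, report the fixed distance as a lower bound on the true reach.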